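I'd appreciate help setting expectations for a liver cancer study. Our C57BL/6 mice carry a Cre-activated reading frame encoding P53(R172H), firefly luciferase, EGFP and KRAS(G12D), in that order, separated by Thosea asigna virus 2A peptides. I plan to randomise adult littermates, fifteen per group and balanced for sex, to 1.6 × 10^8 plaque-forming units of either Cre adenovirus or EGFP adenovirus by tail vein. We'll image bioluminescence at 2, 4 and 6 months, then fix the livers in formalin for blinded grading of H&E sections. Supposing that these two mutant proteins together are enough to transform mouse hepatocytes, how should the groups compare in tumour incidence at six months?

If you ended up with no tumours despite clean controls, the likeliest hidden step would be loss of recombined hepatocytes before your first image. Adenoviral proteins, luciferase and EGFP can all attract T cells, and the EGFP group couldn't reveal that loss. However, clearance would need to be nearly complete. Your modest dose should still reach very many hepatocytes, recombination is permanent while the vector dilutes out with division, and the liver is relatively tolerant. Immunity is more likely to reduce tumour number than abolish tumours. Imaging in the first week would distinguish later clearance from poor delivery.

Your controls also couldn't reveal damage from 2A remnants, but the gene order is favourable. KRAS comes last, so it gains only an N-terminal proline and keeps the C-terminal CAAX motif needed for membrane attachment. P53 carries a short C-terminal tail, which is unlikely to disable it.

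I would expect liver tumours in many, probably most, Cre mice by six months, with rising liver bioluminescence, and none or almost none in the EGFP group, where spontaneous tumours are rare at this age. Fifteen per group should show that difference. Transformation doesn't guarantee carcinoma by then, so score adenomas and carcinomas separately.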